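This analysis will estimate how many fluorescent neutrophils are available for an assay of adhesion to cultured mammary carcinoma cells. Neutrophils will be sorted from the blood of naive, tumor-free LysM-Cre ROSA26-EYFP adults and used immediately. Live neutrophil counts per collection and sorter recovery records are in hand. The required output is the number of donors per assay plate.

We will use the standard labeled fraction of 0.7. A much lower value can be needed for neutrophils isolated from tumors, although evidence for that is mixed and calls for checking in each model. These donors have no tumors, and sorting precedes any contact with carcinoma cells, so healthy blood rates apply. Yield per donor will equal live neutrophils × 0.7 × recovery. Cells required per plate will be divided by that yield and rounded up. The first sort will confirm the fraction against Cre-negative blood as routine quality control.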